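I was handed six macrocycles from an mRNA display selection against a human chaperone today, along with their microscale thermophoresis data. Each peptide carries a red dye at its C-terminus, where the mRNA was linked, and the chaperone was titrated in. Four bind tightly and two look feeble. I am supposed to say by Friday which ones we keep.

These curves only tell me about dye conjugates. Tolerating the mRNA linkage doesn't mean that end tolerates a dye, which might obstruct binding or distort the ring. I don't know how common that is, but it could hide our best binder.

I'll order all six unlabelled, measure them by surface plasmon resonance and rank on those values. If funds allow, N-terminally labelled versions will show whether position matters. On Friday I'll report the feeble pair as unresolved, and I'll drop them only if they're also weak without dye.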